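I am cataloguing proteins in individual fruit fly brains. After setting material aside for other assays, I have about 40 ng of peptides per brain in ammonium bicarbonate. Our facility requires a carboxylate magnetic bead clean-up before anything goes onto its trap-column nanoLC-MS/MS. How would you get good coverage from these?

Bring each digest to 0.1% polyethylene glycol before adding beads. Use one volume of 2% aqueous stock (equal parts PEG 200, 400, 600, 3000, 4000 and 8000) per nineteen volumes of sample. Beads alone lose peptides at your scale, whereas PEG can turn that deficit into a gain, especially for hydrophobic peptides. SDS becomes riskier as samples shrink: 250 ng tolerates 5%, yet 10 ng with 1% yields only about a quarter of the usual identifications. The evidence comes from plants, so first try 0, 0.01 and 0.1% on pooled fly digest, alongside unprocessed clean controls.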